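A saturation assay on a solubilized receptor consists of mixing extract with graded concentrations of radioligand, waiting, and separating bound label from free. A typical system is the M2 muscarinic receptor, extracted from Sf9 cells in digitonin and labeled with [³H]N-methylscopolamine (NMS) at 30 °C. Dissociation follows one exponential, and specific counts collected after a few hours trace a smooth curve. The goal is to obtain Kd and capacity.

Incubate this preparation for about 15 hours. The reason follows from how the counts arise.

For unchanging sites at constant free ligand concentration L, dB/dt = k_on·L·(Bmax − B) − k_off·B. Binding therefore rises with rate constant k_on·L + k_off, and five dissociation half-lives give at least about 97% of equilibrium.

Now let sites drift slowly toward lower affinity, as these apparently do, although the mechanism is unproven. They fill quickly and then release some ligand. Describe this empirically with a plateau P, a slow decay of amplitude A, and a fast rise. Requiring B(0) = 0 gives:

B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t).

Once the fast term vanishes, B exceeds P by the fraction (A/P)·exp(−k_slow·t). Early readings thus inflate affinity, capacity, or both, even when dissociation looks single-exponential.

NMS binding peaks near 20 minutes and is steady from 9 to 21 hours. Follow that whole period below, near, and above Kd, fitting P freely. A stable, nonzero plateau favors redistribution, while continuing loss suggests inactivation.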